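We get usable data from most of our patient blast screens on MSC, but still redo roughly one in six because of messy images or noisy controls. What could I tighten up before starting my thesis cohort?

Five usable screens in six is respectable for primary blasts, so I'd keep the assay and tighten what goes into it. First, spend an afternoon comparing failed and good runs by post-thaw viability, MSC batch and control plate maps. Failures that recur with the same patient suggest the sample, those sharing a date suggest stroma or handling, and edge or row patterns suggest evaporation or dispensing.

If you work serum-free, look first for holes and dense clumps in coculture wells only. Blasts added in fresh medium can unpredictably detach healthy MSC, spoiling counts. To reduce this, routinely suspend them in screening medium freshly collected after three days on separate, rinsed, 70% confluent MSC and spun clear. Add it gently to the existing medium as one third of the final volume. The size of the benefit is uncertain, so compare layers and drug responses in both media during your pilot.

Sample quality is the other likely cause, because dead cells and clumps produce both messy images and noisy counts. Thaw quickly, dilute slowly into warm medium with about 100 µg/mL DNase I, rest for an hour, and strain through 40 µm mesh. Seed by viable count. Below roughly 70% viability, do a dead-cell removal if you can spare the cells.

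Next, standardize the stroma. Bank enough MSC from one donor or pool for the whole cohort, use a narrow passage range such as 3 to 5, and reserve single lots of medium and supplements. Check the layer before thawing any blasts, since a patchy plate is much cheaper to replace than a patient vial. Recheck before dosing and at readout, and repeat screens with strong detachment.

For plating, remix the suspension every few rows, leave freshly seeded plates level at room temperature for 20 minutes, and fill the perimeter with PBS. Spread at least 8 to 12 vehicle wells and a similar number of kill controls across each plate, with DMSO matched at 0.1% or less. Spin down staining solutions, avoid washes that remove loose blasts, and check focus on a few wells while you can still reimage.

Finally, pilot the protocol on two or three samples, including one that failed, then lock it along with your acceptance rules. A vehicle CV below 20%, Z-prime above about 0.4 and a minimum live blast count are reasonable starting points to check against your old runs. Keep a backup vial per patient, allow for 15% repeats, and record every exclusion, because dropping fragile samples can bias your cohort.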